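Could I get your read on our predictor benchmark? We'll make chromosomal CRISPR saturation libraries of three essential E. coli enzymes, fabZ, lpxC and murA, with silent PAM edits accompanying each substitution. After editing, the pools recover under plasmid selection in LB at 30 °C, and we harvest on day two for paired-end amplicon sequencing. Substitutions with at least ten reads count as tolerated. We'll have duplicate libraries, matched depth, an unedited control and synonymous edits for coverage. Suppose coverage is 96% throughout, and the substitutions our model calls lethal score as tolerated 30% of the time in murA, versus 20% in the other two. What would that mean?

It is natural to read that gap as your model being worse on MurA, so I tried to see what else could produce it. Uneven library construction is a poor candidate, because coverage is equal and missing edits would make substitutions look lethal. Ordinary sequencing error is also unconvincing, provided you require the silent PAM change on the same read pair and the unedited control is clean. Nor does E. coli have a backup enzyme to rescue murA mutants, as many Gram-positive bacteria do.

What I can't dismiss is that ten reads shows only that an allele's DNA was present. A freshly edited cell still contains the wild-type enzyme it made beforehand, and may carry unedited chromosome copies too. It can keep dividing until that supply is diluted, and its DNA can amplify after growth stops. Plasmid selection doesn't remove it, since it carries the plasmid. By day two such lineages should be depleted, but they need not be below ten reads, particularly if the pool has had few doublings.

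That background has no reason to be equal across your genes. LpxC is actively degraded by FtsH, so its inherited supply can disappear quickly, whereas a stable enzyme present in excess could support several more divisions. Pulling the other way, losing MurA tends to lyse cells, which may clear their DNA from the pellet. I can't predict the net direction, but ten percentage points seems well within reach. Duplicates would reproduce the difference, and synonymous edits say nothing about how fast dead alleles vanish.

I would therefore read the result as more predicted-lethal alleles remaining detectable in murA, with the cause unresolved. Before building the libraries, include known inactive alleles in each gene, both early stops and catalytic substitutions, and add a later harvest after serial dilution so you can score depletion against them. If the murA excess keeps pace with synonymous edits, blame the predictor. I'm fairly confident the single harvest cannot justify doing so.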